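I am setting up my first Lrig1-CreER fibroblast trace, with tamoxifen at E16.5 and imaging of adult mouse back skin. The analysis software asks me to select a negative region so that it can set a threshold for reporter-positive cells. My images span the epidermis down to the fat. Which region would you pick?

Use reporter-free skin for the threshold and uninduced reporter mice to assess leakiness. Reticular dermis looks convenient, but using it could erase real signal. While sparse induction mostly labels arrector pili and dermal papilla, efficient induction also labels plentiful sheath cells and reaches reticular fibroblasts. Even the fat contains occasional labelled Sca1+ cells. Evidence on the exact proportions is thin, so check a pilot litter by dividing reporter-positive PDGFRα+ cells by all PDGFRα+ cells in each compartment. Deep label alone should never disqualify a mouse.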